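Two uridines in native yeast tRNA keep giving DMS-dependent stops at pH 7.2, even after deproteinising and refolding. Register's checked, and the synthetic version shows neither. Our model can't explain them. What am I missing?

Those uridines are probably modified in the native tRNA, and pseudouridine is my first suspect. Modifications survive deproteinising and refolding but are absent from the synthetic version. Look up both positions in MODOMICS first, then consider these explanations:

1. The modified base itself reacts. Pseudouridine is common in tRNA, sequences as U and appears to react more readily with DMS, though this may not hold in every RNA and needs checking. At position 34, also consider the 2-thiolated wobble uridine in Lys, Glu and Gln tRNAs, which ionises more readily and has an easily methylated sulfur.
2. Modifications elsewhere change the fold, leaving ordinary uridines unusually reactive. DMS can methylate uridine N3 when it is deprotonated, which is normally rare at pH 7.2. Nearby As and Cs should then also differ between native and synthetic RNA.
3. The workup creates the stops, since dihydrouridine opens with heat or alkali. Give the mock an identical quench and workup, and keep both mild.

To identify pseudouridine, treat RNA unexposed to DMS with 0.17 M CMCT in urea-bicine-EDTA buffer near pH 9 (10 minutes, 37 °C). Precipitate, then incubate in 50 mM sodium carbonate, 2 mM EDTA, pH 10.4 (four hours, 37 °C), which strips adducts from ordinary G and U. Map the stops beside a no-CMCT control.

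The most decisive test is to probe tRNA from a strain lacking the relevant enzyme, such as the appropriate Pus or Dus enzyme, or Ncs6 for thiolation. Losing one stop while the surrounding pattern stays put implicates that modification directly.

Meanwhile, report both stops but treat them as missing data in your model, since they aren't evidence that these positions are unpaired.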